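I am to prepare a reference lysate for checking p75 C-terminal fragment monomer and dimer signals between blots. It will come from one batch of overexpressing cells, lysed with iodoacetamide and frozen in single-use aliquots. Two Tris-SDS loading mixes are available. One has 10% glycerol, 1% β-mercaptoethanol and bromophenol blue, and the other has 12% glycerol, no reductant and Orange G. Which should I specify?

Most people would worry about repeated thawing, but single-use aliquots dispose of that.

The real choice is whether to protect a bond by removing everything that might attack it. That sounds safest, yet the same ingredient may be what frees the protein from larger masses, so that removing it costs signal elsewhere. In this case the second mix would protect the dimer, but the fragment can smear heavily and yield little monomer without reductant, probably through aggregation. My reference would read too rich in dimer, and its feeble lower band might make sound transfers look like failures.

I couldn't have deduced that the first mix is tolerable. It is a particular property of this dimer that its transmembrane Cys257 link survives 1% β-mercaptoethanol, enough to clear the smear. I'll specify that mix, after checking one aliquot at 0%, 1% and 5% in separated lanes, since the figure has little independent support. The middle condition should give two distinct bands. The instructions will say to add the mix on the day, to 1% final, with fixed heating and time before loading, and never to substitute standard 5% buffer or DTT.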